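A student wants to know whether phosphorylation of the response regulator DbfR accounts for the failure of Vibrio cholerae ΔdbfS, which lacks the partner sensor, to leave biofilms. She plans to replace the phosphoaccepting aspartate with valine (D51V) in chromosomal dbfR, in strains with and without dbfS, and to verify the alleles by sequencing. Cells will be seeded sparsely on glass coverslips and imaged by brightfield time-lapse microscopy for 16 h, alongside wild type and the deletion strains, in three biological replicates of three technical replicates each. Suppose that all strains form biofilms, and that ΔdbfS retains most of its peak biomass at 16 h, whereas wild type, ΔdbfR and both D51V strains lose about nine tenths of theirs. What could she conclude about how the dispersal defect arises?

I start with the informative comparison: ΔdbfS stays attached, yet changing one residue of DbfR in that background restores dispersal. Valine cannot accept the phosphate, so this is what I would expect if phosphorylated DbfR holds cells in the biofilm.

Could D51V simply destroy the protein? It behaves like ΔdbfR, and sequencing cannot distinguish a stable, inactive regulator from a degraded one. To mislead her, though, the substitution would have to remove most of the protein, and DbfR would also have to block dispersal without phosphorylation. Receiver domains commonly tolerate replacement of this aspartate, and losing a partner sensor most naturally acts through phosphorylation, so that combination seems unlikely. An immunoblot would close the gap.

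Could the apparent rescue reflect poor biofilm formation? All strains form biofilms, and loss is measured against each strain's own peak, so that would hardly explain losing nine tenths versus retaining most.

I think she can reasonably conclude that the defect requires DbfR and its phosphoacceptor, strongly supporting excess phosphorylated DbfR as the cause. DbfS would then normally keep DbfR dephosphorylated, probably as a phosphatase, while another kinase or a small-molecule donor supplies the phosphate. Dispersal itself does not need DbfR. These genetics neither identify the donor nor directly demonstrate phosphatase activity.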